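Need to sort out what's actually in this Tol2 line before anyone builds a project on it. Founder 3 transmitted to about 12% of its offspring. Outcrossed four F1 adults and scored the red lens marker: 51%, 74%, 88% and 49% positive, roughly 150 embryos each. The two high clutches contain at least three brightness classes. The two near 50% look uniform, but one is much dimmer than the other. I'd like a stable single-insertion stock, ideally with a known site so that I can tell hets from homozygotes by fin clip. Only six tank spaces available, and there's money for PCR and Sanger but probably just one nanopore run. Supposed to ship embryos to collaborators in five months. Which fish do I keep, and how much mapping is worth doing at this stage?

Keep the brighter of the two F1s near 50%, provided its payload expresses correctly, with the dim one as backup. Both behave as single loci, whereas 74% and 88% suggest two and three unlinked insertions.

1. Raise outcrossed F2s now. They should breed in about three months, leaving time to ship F3 embryos. Use three tanks for the preferred family, one for the backup and two for their F1 parents. Retire the rest.
2. Check the payload in both families, because lens brightness doesn't guarantee useful expression elsewhere.
3. Map both by inverse or linker-mediated PCR and Sanger while they grow. Try both Tol2 ends and two enzymes, since 50% transmission can hide linked copies.
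4. Build a three-primer assay with two flanking primers and one facing out of Tol2. Test about 24 positive and 24 negative embryos. The junction should track perfectly with the marker, and homozygotes from a later incross will lack the wild-type band.
5. Save nanopore for ambiguous junctions or a month of failed PCR. Aim for 10 to 20 times coverage from one carrier.

If the brighter family has linked copies or a concatemer, switch to the dim one if its expression is adequate. Ship an outcross of genotyped F2s with the PCR protocol, and start the transfer paperwork now.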